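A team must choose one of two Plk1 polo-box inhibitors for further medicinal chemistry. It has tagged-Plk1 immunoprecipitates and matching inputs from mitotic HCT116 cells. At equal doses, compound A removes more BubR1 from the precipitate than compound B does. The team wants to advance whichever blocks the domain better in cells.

What could choosing A immediately get wrong? It could reward indirect effects. BubR1 recovery can roughly halve without competition, probably because Plk1 inhibition reduces priming by Cdk1.

What should determine the ranking? Use phosphorylated PBIP1, which Plk1 itself primes. Calculate F as treated phospho-PBIP1/bait divided by vehicle phospho-PBIP1/bait. Favor the lower F, provided input phosphorylation persists.

What must precede the decision? Test each compound against a resistant bait that still binds phosphopeptide, expecting F near 1. Because published evidence is mixed, check there for indirect BubR1 loss as well.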